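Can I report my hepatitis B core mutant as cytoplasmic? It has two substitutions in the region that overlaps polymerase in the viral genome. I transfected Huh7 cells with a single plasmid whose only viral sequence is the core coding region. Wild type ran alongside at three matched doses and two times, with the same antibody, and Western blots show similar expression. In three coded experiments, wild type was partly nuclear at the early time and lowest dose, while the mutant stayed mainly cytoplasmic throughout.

Your cells received only the core coding region, so they are making no viral polymerase. That makes the straightforward reading the right one, and you can report the mutant as more cytoplasmic than wild type under these conditions.

The overlap causes trouble when people compensate for it by cotransfecting wild-type polymerase. That protein tends to retain core in the cytoplasm and can disguise a nuclear mutant, which is why such experiments start with polymerase plasmid below one-fifth of the core plasmid's mass. You have no such dose to reduce, and no reason to introduce one for this question. The large envelope protein, which can also retain core, is absent too.

Your controls already address the other usual concerns. Some nuclear wild type is expected early or at low expression, and you have measured that baseline with matched conditions and comparable protein levels.

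Go ahead and present the nuclear, mixed and cytoplasmic proportions for each experiment, stating the construct, doses, times and antibody. Fractionation is the usual confirmation, though it may miss a shift that imaging detects.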